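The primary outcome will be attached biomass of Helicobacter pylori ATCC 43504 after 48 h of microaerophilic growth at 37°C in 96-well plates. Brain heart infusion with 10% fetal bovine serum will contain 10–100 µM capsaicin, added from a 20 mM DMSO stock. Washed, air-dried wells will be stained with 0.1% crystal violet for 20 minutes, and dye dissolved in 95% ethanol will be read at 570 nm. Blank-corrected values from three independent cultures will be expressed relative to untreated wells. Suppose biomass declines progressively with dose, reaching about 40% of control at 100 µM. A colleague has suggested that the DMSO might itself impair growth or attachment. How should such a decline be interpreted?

We can begin by working out how much solvent reaches the wells. Taking a 20 mM stock to 100 µM is a 200-fold dilution, giving 0.5% DMSO, while 10 µM carries 0.05%. Solvent therefore rises in step with capsaicin, and untreated wells cannot formally separate the two, so your colleague's question is fair.

Now we size it up. To explain the result, 0.5% DMSO would have to remove about 60% of attached biomass, with still smaller amounts driving the earlier part of the curve. H. pylori generally tolerates these levels in rich, serum-containing medium, and marked inhibition usually takes concentrations of a few percent. A modest shift in attachment is possible, but a loss this large is unlikely. Bringing every well, including a zero-capsaicin control, to 0.5% DMSO would cheaply remove that small uncertainty.

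Then we ask what crystal violet measures. It stains the cells and matrix left after washing, so we get less signal whether fewer bacteria grew or fewer stuck. Our top dose is about 30 µg/ml capsaicin, within the range where it can inhibit H. pylori growth, although serum binding will lower the free concentration. Slower growth could therefore account for much of the decline. That would still be a real reduction in our primary outcome, but we would need total growth or viable counts from parallel wells to claim a selective effect on biofilm formation.

We should read the decline as a dose-dependent reduction in attached biomass caused by capsaicin, reaching about 60% at 100 µM in this strain, with DMSO probably contributing little. The assay leaves open whether capsaicin acts through growth, attachment or both.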